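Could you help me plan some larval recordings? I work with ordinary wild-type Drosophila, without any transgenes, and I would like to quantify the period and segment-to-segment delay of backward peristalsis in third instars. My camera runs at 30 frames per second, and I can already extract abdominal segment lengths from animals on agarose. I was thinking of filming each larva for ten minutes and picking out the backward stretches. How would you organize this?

Usable recordings of backward peristalsis come from larvae given a persistent reason to retreat. Left alone, yours would reverse for a few seconds at most in ten minutes, generally in fragments too brief to analyze.

Pull a single filament out of some dental floss, knot it around the thorax, and do not remove it for filming. You can then expect 3–10 backward waves in a row. Aim for a visible waist with undamaged cuticle and continuing peristalsis. Rehearse first, as there is little guidance on tightness.

Let each animal settle for 30 seconds and film for just 1–2 minutes. Discard crooked bouts and any shorter than three waves. Find A7's dominant frequency f, which gives the period as 1/f. For segments significantly coherent with A7, divide unwrapped phase in degrees by 360f, then fit those delays against segment number and take the slope's magnitude.

Abdominal phasing should resemble that of an isolated nervous system, but the pace may differ from voluntary reversal, so write it up as constriction-induced backward crawling.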